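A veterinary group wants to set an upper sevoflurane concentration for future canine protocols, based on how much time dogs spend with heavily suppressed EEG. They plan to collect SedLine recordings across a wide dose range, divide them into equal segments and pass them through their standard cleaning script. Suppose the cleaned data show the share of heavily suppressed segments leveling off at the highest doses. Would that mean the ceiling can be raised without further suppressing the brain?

Most people would drop the high-artifact segments, count what remains and take the plateau at face value. Following the segments through the script shows why that can fail.

Let p be the true fraction of segments that are heavily suppressed. Let a be the fraction of these that survive cleaning, and b the surviving fraction of all other segments. From N segments, the script keeps Npa suppressed ones and N(1 − p)b others. It therefore reports

q = pa / [pa + (1 − p)b].

When both kinds are present, q equals p only if a equals b. Whenever a is smaller, suppression is understated.

In dogs, SedLine can flag heavily suppressed EEG as artifact despite low muscle activity, notably at high sevoflurane doses. An artifact cutoff can thus lower a just as p rises, producing a plateau while true suppression keeps increasing. This holds whatever causes the flags. Nor can flags stand in for p, because heavy suppression can occur with little artifact.

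The procedure follows from this.

1. Return to the uncleaned recordings and mark flat and continuous stretches in the raw trace.

2. Compare their artifact readings within each dog, during periods of low muscle activity and no electrode handling. Repeated rises with flattening and falls with recovery show that the cutoff removes deep periods. Persistently high readings call for checking electrodes and interference. Persistently low readings show that suppression is not being flagged.

3. Classify segments using the trace, suppression ratio and muscle activity together. Restore those that are truly suppressed.

4. Continue to reject confirmed electrode faults, along with movement accompanied by high muscle activity and an unsuppressed trace.

5. At each dose, divide each dog's heavily suppressed segments by all its valid segments, including the restored ones.

Choose the ceiling from this rebuilt curve, alongside the usual cardiovascular limits.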